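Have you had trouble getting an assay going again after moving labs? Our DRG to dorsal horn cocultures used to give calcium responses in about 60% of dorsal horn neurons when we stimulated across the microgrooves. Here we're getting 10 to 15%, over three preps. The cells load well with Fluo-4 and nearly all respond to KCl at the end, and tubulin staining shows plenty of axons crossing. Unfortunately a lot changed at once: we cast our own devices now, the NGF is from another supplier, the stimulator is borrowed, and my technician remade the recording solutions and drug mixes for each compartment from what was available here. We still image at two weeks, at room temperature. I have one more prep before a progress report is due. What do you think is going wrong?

My first suspect is the remade solutions, followed by the stimulator. KCl and tubulin show that you have excitable cells and crossing axons, but neither tests transmission.

1. The dorsal horn solution may be suppressing responses. If the original was magnesium free, adding 1 to 2 mM would block much of the NMDA signal. Omitting glycine, bicuculline or strychnine, if previously included, could also matter. Compare recipes line by line, confirm about 2 mM calcium, and check that no blockers reach the wrong compartment.
2. The stimulator may recruit fewer axons. Check current versus voltage mode, pulse width and delivered output.
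3. The cultures may form fewer synapses because of weaker NGF or uncured PDMS. Return to the old NGF, and fully cure and wash the devices.

On any remaining culture, image the DRG somata while stimulating. If few respond electrically but they respond to local KCl, fix the stimulation. If they respond well, switch the dorsal horn side to fresh magnesium free solution, then add 10 µM bicuculline and 1 µM strychnine. Recovery of stimulus locked responses points to the solutions, and block by CNQX plus AP5 confirms they are synaptic.

Split your last prep between old and new NGF, include commercial devices if possible, and test one device around day 12 before committing the rest.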